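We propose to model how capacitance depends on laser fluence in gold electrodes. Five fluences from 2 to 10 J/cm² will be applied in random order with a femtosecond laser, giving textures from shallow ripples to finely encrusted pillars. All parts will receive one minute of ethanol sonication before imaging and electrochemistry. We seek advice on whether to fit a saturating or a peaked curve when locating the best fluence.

Laser drift would ordinarily be my first query, but your randomized order keeps it from masquerading as a trend. My concern is that structures of unequal delicacy all pass through one forceful treatment. The weakest lose most, so identical handling need not mean identical bias. Microscopists meet this when they fix and clear rice leaves: some fluorescent proteins persist while others fade, possibly from poor fixation, and cells are undercounted.

Your encrusted pillars may resemble the proteins that fade. If the bath prunes them more than the ripples, either curve could describe cleaning damage, and you might select too low a fluence.

I can only suspect this for gold. In Pt-10Ir textured near 10 J/cm², however, the same sonication can break off features of 5–10 µm, depressing capacitance and charge storage while leaving a convincing texture. A CO₂-snow jet stabilizes that alloy about as well and generally preserves more performance, with fragments up to 2–4 µm.

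Before choosing a model, please compare sonication, snow and no cleaning at low, middle and high fluence, with at least three electrodes each. Image matched locations before and after cleaning, and recheck them after 45 voltammetry cycles in a window suitable for gold. Run the full series with whichever method leaves stable surfaces with the most capacitance, and fit those data.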